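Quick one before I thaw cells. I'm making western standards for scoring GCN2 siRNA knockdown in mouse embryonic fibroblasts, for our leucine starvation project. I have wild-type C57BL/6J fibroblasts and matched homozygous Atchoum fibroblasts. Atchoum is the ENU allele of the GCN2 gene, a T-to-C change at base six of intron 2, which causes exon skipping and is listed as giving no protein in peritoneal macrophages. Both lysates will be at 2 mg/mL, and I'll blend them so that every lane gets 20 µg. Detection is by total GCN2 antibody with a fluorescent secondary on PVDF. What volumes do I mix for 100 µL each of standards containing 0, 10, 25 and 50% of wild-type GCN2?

With both lysates at 2 mg/mL, the mixing is easy, but what we set with the pipette is the fraction of wild-type lysate. That equals the fraction of wild-type GCN2 only if the Atchoum fibroblasts contribute none, and our evidence for that comes from macrophages.

Would it carry over? For a deletion we could be fairly comfortable. Here, though, the change is at position six of the splice donor, leaving the essential GT and the coding sequence intact. Such a site is weakened and can still be used, to an extent that depends on the cell's splicing factors. Any correctly spliced message would make normal GCN2. A skipped message might also yield a slightly shorter protein, which we could struggle to resolve at roughly 190 kDa.

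Suppose the fibroblasts retained 20% of the wild-type signal. Our nominal 0, 10, 25 and 50% standards would really be 20, 28, 40 and 60%, and we would score a 72% knockdown as 90%. The curve would still be perfectly straight, so a good fit would not warn us, and subtracting the zero lane would not recover the true scale.

Diluting wild-type lysate in buffer gives us known amounts. We lose equal protein loading, which can modestly affect transfer, but fluorescence should be reasonably linear over this range, and that error is probably smaller than an unknown GCN2 contribution. We just cannot normalize those standards to their own loading signal, since that would cancel the dilution.

Let's leave Atchoum out, because residual GCN2 in fibroblasts is a real, though unproven, risk. Mix 0, 10, 25 and 50 µL of wild-type lysate with 100, 90, 75 and 50 µL of lysis buffer, respectively. Load 10 µL of each, plus sample buffer, beside the 20 µg siRNA samples, and build the curve from background-subtracted GCN2 signal without normalizing the standards for loading.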